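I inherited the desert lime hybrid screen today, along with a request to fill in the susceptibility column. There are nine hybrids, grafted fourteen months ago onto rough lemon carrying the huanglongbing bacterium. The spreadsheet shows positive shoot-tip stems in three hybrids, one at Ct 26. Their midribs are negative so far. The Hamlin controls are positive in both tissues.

What would make me believe these three are susceptible? Their stems remain connected to infected roots, so I could be detecting delivered bacteria, possibly dead, even at Ct 26. I'll enter "unresolved" and keep them.

I need further rounds of midribs and young flush. I also need tip budwood grafted onto clean sweet orange, with recipients tested after one and two years. Last, I'll prune to 5 cm above the union and assay new leaves 30 days later. If everything stays negative while Hamlin turns positive, I'll record apparent resistance and continue monitoring.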